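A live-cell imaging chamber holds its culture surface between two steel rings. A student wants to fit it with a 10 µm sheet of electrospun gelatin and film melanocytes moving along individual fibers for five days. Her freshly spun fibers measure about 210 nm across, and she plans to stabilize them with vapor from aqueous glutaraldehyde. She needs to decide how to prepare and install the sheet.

The usual first attempt is to expose the gelatin by itself.

**Why might that disappoint her?**
Humidity above the solution can merge the very fibers she wants cells to follow. Gentler crosslinking sacrifices the stability needed for five days.

**What should she make instead?**
She should spin approximately 175 µm of polyvinylpyrrolidone (PVP), spin gelatin over it, and store them dry. The combined mat spends 90 minutes enclosed above 25% glutaraldehyde at room temperature in a fume hood. She then tightens the rings on the flat, dry mat, with gelatin facing the cells. Immersion clears the PVP, after which she quenches for four hours in 2 M glycine, washes twice in buffered saline, and equilibrates in medium.

**Does a film on the underside after crosslinking mean failure?**
No. PVP normally collapses, apparently capturing moisture without engulfing the gelatin, and then serves as a mounting support. Success means distinct, unthickened fibers on top. Since the advantage remains unquantified, she should measure about 100 fibers before and after exposure, with and without backing.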